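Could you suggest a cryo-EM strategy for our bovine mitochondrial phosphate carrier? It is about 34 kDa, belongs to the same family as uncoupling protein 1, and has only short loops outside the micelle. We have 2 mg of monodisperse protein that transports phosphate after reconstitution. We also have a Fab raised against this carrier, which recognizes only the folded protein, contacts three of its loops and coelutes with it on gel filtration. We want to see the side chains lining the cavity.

Most people would first freeze the carrier with the Fab they already have, and that is the right choice here.

Extra engineering becomes necessary when a small membrane protein has no binder. A BRIL fusion can then bend at its junctions and blur the target, so it is worth grafting in a relative's nanobody-binding loop and enlarging that nanobody with NabFab. Your carrier has its own conformational Fab, which supplies about 50 kDa for alignment and grips several native loops. A graft would alter the protein to provide something you already have.

1. Mix the carrier with a slight molar excess of Fab and isolate the complex by gel filtration.
2. Measure transport with and without the Fab, since a binder may favor one state.
3. Freeze the peak fraction and screen for thin ice and varied views.
4. Collect a pilot dataset and inspect the detail in the carrier's helices.
5. Collect the full dataset, then refine locally around the carrier and the Fab's variable domains before building the cavity side chains.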